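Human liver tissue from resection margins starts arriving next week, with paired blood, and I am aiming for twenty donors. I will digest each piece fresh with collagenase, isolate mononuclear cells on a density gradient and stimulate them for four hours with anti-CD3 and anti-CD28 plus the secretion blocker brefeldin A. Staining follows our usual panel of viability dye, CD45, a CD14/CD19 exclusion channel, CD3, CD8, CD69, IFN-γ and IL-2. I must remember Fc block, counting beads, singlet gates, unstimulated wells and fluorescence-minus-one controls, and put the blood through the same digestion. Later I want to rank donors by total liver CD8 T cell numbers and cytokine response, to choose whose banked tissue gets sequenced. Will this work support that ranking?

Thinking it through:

A ranking can tolerate losses that are similar across donors, so what matters is whether any step removes more from some than from others. Digestion and the gradient will lose cells, and collagenase can trim surface markers. With uniform handling, beads and counts expressed per gram, that should mainly blur neighbouring ranks, and the digested blood would reveal gross marker damage. Stimulation lowers surface CD3 and raises CD69, but the unstimulated wells give us counts and phenotype without either complication.

The exclusion channel assumes that anything carrying CD14 or CD19 is not a T cell. That is nearly true in blood. In human liver, however, some resident CD8 T cells carry CD14 acquired from neighbouring myeloid cells, and their share varies between people, although labs differ on how common these cells are. They are also particularly responsive to T cell receptor stimulation. Our usual gate would discard them along with the monocytes.

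Would losing a minority matter? If one donor lost a tenth of their CD8 cells, the count would change modestly. But if those cells were, for illustration, three times as likely to make cytokine, we would lose a quarter of the responders. A donor with a quarter of their cells in that subset would lose half. That could reorder the list and push down the very donors we most want. Fc block and fluorescence-minus-one controls would not flag it, because the staining is real, and the blood would look reassuring. With CD14 and CD19 sharing a colour, we would also struggle afterwards to separate these cells from contaminating B cell conjugates.

The work should support the ranking once we make one panel change before next week. We should move CD14 to its own channel and retain CD14-positive, CD3-positive, CD8-positive singlets with lymphocyte scatter in both the totals and the cytokine analysis. We are fairly sure the present gate would remove real liver T cells, although how far it risks reshuffling these twenty donors remains uncertain.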